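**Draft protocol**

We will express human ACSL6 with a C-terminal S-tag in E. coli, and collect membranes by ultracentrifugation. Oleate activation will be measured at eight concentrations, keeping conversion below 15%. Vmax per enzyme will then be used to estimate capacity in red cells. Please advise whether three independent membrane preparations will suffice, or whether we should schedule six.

**Comments**

Substrate depletion is the usual objection, but your conversion limit handles it. However, every replicate uses one engineered form, and if the attachment obstructs a working surface, repetition just reproduces the bias. Similarly, some bacterial proteins express well but are barely delivered into host cells with a reporter on the wrong end, possibly because it hides a signal.

Your tag adjoins the domain that shuts the catalytic site, and probably hinders it. Six preparations could give a precise underestimate.

ACSL6 tagged there can be about ten times slower than N-terminally tagged enzyme while still giving good curves. Results elsewhere are mixed, so spend the extra preparations on checking.

1. Build N-terminal His6 and untagged versions, both ending at the last native residue.
2. Make three separate preparations of each, of your current construct and of empty vector.
3. Quantify with one anti-ACSL antibody, counting the bands near 70 and 140 kDa.
4. Compare Vmax and Km, and extrapolate from untagged values if they differ.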